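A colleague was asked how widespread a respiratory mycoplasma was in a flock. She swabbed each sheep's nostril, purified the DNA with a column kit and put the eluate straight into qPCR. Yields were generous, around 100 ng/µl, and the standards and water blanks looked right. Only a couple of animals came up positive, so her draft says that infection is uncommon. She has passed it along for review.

Those generous yields are mostly host and other background DNA, and such nasal extracts can block qPCR despite column cleanup. Clean standards cannot reveal this. She should rerun every extract, negatives included, neat and at 1:10, accepting specific amplification in either well. Dilution costs about 3.3 cycles but may relieve much more, giving several times as many positives. The gain varies between assays, so she should compare dilution-only with neat-only positives. Before calling infection uncommon, she needs nasopharyngeal swabs, since even diluted nasal extracts can miss most carriers.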